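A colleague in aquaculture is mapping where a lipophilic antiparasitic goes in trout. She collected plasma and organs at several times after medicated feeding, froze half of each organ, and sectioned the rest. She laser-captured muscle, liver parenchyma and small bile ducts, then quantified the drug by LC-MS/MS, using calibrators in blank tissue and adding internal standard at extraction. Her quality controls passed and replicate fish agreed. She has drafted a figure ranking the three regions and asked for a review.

Most people would start as she did, by ranking the measured concentrations. But microdissection can miss a different share of the drug in each tissue, enough to reorder them. Her spiked controls cannot detect losses before extraction or drug that stays bound to tissue, and agreement between fish shows only precision. The essential addition is a homogenate reference for each tissue.

First, she should conventionally homogenize the reserved muscle and liver from the same fish and time points, trimming away neighboring tissue. She should also test drug stability in each matrix under her handling conditions and keep time at room temperature short.

Next, she should divide each fish's microdissected concentration by its homogenate concentration. The geometric mean of those ratios, with a confidence interval, gives a separate recovery factor f for each tissue. Since she has a time course, she can also fit both sample types together with dC/dt = k × (R × Cplasma − C). Here C is tissue concentration, k is the equilibration rate constant, and R is the tissue-to-plasma coefficient. Homogenates are predicted as C and captured samples as f × C.

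She should then divide each captured value by its tissue's f. The liver-to-muscle ratio becomes the raw ratio × f(muscle) / f(liver), with uncertainty from both factors. If the methods agree, no correction is needed.

Small bile ducts cannot be isolated by hand, so she should borrow the liver factor, label that assumption, and see whether other plausible values change the ranking.

Finally, she should plot both sample types by tissue and time, before and after scaling. Persistent systematic gaps suggest that a constant factor is inadequate. Her legend should identify scaled values and acknowledge that bulk liver is not pure parenchyma. Without recovery evidence, the figure shows where drug arrives but leaves the order unresolved.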